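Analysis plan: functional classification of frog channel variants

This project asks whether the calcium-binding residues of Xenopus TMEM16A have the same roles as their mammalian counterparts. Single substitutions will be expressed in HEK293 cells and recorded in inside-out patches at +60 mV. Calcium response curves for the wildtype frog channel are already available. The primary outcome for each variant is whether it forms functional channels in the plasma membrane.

Because a damaged site may ignore even 10 mM calcium or strontium, function will be scored with the activator least affected by the substitutions, regardless of wildtype potency. Cadmium, though a thousandfold weaker than calcium on mouse wildtype, opens such mouse mutants without added cysteines. Its suitability here is unconfirmed, so we will first screen chemically different ions on wildtype and impaired variants. If cadmium qualifies, each calcium series will end with chelator-free 10 mM CdCl₂. Reversible cadmium-only currents, absent from untransfected patches, will count as functional with impaired calcium activation. Unresponsive patches will remain unclassified.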